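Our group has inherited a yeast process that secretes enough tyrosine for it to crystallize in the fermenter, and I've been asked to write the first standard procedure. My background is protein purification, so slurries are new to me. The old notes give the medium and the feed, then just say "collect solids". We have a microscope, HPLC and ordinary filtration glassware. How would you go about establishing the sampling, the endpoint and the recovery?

I would build the procedure around two measurements, total and dissolved tyrosine, whose difference is your solid. Water dissolves only about 0.45 g/L at room temperature, so supernatant readings level off while production continues.

Sample the stirred vessel through a wide-bore line, discard the dead volume, and pipette with cut tips. Dilute one portion tenfold or more in 1 M HCl, check microscopically that the needles have dissolved, then spin and run HPLC. Filter another immediately at fermenter temperature and dilute it in acid. Triplicates should agree within about 5%. Crystals also inflate optical density, so count cells instead.

Sample every four to six hours late in the run. Provisionally, harvest when total mass (concentration times volume) rises less than 3% over two intervals.

For recovery, stop feeding, adjust to pH 5.5 to 6, and stir cold for a few hours. Try settling 50 mL, decanting the yeast, and filtering on coarse paper. Wash twice with one cake volume of cold water and dry at 50 °C to constant weight.

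If the filter blinds or the cake retains yeast, centrifuge everything, dissolve the tyrosine in 1 M HCl, clarify, and neutralize slowly while warm to recrystallize it. Unlike in most protein preparations, your product is in the first pellet, so keep every fraction until the mass balance closes.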